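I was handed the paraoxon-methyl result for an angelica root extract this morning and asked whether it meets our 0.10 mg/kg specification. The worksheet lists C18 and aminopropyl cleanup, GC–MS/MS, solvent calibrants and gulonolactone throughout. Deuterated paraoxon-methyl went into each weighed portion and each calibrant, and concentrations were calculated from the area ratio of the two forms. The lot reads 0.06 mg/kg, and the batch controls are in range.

My first question is whether 0.06 could really be 0.12. I would once have assumed that an oxon reads high in a herbal extract. But paraoxon-methyl, like fenchlorphos oxon, can read about half its true level when its raw area is compared with solvent standards, even with gulonolactone on both sides. The protectant may act with the matrix to suppress these two while improving other compounds, although that explanation is unproven and the evidence is narrow. If this were an uncompensated result, I would hold the lot and requantify.

This number, though, comes from a ratio to the compound's own labelled analogue, added before extraction. Both forms pass through the same cartridges, inlet and column. Anything that halves one signal should halve the other, leaving the ratio intact. Doubling the answer would correct for the same loss twice and could reject a good lot.

The job therefore needs only my ordinary review. The controls are in range, so I will report 0.06 mg/kg and record that paraoxon-methyl meets the specification.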